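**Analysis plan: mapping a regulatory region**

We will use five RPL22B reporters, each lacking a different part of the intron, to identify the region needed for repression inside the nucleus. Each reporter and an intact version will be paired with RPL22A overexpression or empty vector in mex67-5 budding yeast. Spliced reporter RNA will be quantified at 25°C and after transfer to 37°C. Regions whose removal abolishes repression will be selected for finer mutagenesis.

An unresponsive reporter will count only if its control is comfortably measurable. Export arrest depletes spliced RPL22B and conceals repression, which could make a dispensable region seem essential. Since laboratories disagree on this effect, we will first check every reporter with empty vector before and after transfer.

If all leave scope for a severalfold reduction, we will retain RRP6. Otherwise we will move the panel into mex67-5 rrp6Δ, where RPL22B repression becomes detectable again, and include both single mutants. Acceptance requires higher control signals with the deletion and repression of the intact reporter by RPL22A. Failure will prompt a shorter shift or a different assay.

An empty-vector pilot at 15, 30, 60 and 120 minutes will guide a harvest late enough to clear old cytoplasmic RNA but early enough to preserve strong spliced signals. In situ hybridisation will verify retention.

Repression will equal one minus the ratio of normalised spliced RNA with RPL22A to its matched control. We will select regions whose removal abolishes repression despite an ample control signal.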